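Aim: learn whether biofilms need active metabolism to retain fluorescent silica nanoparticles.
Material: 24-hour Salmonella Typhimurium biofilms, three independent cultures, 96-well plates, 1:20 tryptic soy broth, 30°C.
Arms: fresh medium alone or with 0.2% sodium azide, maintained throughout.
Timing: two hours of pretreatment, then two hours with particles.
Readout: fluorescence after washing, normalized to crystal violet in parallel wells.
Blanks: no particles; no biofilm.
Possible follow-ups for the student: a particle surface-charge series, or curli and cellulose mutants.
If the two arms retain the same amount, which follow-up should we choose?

Both follow-ups treat retention as a passive interaction between particles and matrix. Equal fluorescence would point that way only if the azide had actually shut metabolism down, so the choice depends on what azide does to Salmonella.

Azide earns its reputation as an energy poison in cells that depend on respiration through heme-copper oxidases. Is that true here? Salmonella is a facultative anaerobe. It has cytochrome bd oxidases that are comparatively insensitive to azide, and it can make ATP by fermentation. Cells deep in a day-old biofilm may already be adapted to little oxygen.

Does the dilute broth close that escape? Standard tryptic soy broth at 1:20 still supplies about 0.7 mM glucose along with peptides, and both arms receive it fresh. At roughly 30 mM, azide may well stop growth and impair some energy-dependent processes, but cells that have stopped growing can remain metabolically active. Keeping it present throughout prevents recovery from washout without removing these alternative routes.

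The readout worries me less. The blanks cover autofluorescence and particles sticking to plastic, while measuring crystal violet in parallel wells accounts for biomass without quenching the signal. None of these, however, shows whether the treated cells were inactive. Equal retention could mean either that metabolism is irrelevant or that enough of it continued, and a charge series or mutant panel would not distinguish the two.

What would? The comparison needs a biofilm whose metabolism has demonstrably stopped while its structure remains largely intact. Heat could disrupt the matrix, so formaldehyde fixation is the better option, although it carries some risk of altering binding sites.

I would choose neither follow-up on that result alone. Repeat the assay with a fixed, rinsed arm, measuring ATP in parallel wells for all three conditions. If retention persists when ATP is near background, passive capture is well supported, and the student should proceed to the surface-charge series. If retention falls only with fixation, metabolism and fixation chemistry both remain possible causes, and the student should stay with the original question.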